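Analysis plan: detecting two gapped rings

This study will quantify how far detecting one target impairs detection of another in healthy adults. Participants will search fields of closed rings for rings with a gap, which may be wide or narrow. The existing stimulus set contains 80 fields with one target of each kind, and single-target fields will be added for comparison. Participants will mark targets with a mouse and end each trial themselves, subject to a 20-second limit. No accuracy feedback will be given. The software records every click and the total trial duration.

Instructions. The main design decision is to leave open that a field is empty. Announcing "one or two targets" would make the first target certain and the second optional. Participants would search longer whenever they had found nothing, raising single-target accuracy with little change in dual-target accuracy. Because the former is our baseline, the measured impairment would grow without anyone becoming worse at finding both.

The screen will therefore read, "A field can contain no gapped rings, one or two. Mark any you see, then select End." Neither the consent form nor the experimenter will promise a target. End will work without a mark, and some empty fields will make the statement truthful.

Stimuli. Each dual-target field will yield two single-target fields, made by closing one gap or the other. The three versions will appear in different blocks.

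Outcome. We will calculate each participant's subsequent search miss effect as follows:

SSM = P(wide gap found alone) × P(narrow gap found alone) − P(both found on dual-target trials).

The product represents independent detection. Empty fields will not enter this calculation. We will present the mean in percentage points with a confidence interval.

Pilot. We will compare total search time on single-target misses and hits, assigning 20 seconds to timeouts. Similar durations will suggest that participants are willing to leave empty-handed. Much longer misses that mostly end at the limit, especially with frequent false clicks, will prompt a revision of the wording and interface before recruitment.

Reporting. We will publish the instructions verbatim and list single-target and dual-target accuracies separately. Any difference between groups or from earlier work will be traced to its component. A baseline shift alone will not be read as poorer second-target detection.

Limits. Wording may change the estimate severalfold, but that size rests on little evidence, all from timed search. No wording removes expectations, so our estimate will apply to these instructions.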